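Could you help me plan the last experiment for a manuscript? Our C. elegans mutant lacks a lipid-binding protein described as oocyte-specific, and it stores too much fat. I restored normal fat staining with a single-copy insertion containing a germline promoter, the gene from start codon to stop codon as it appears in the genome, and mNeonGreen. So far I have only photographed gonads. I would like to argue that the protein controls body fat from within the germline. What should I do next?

First establish where your rescuing protein is made. Rescue shows that it works, but your construct includes native introns, which may carry GATA-factor sites active in the intestine. Since the intestine stores fat, expression there could explain your result without any signal from the germline. This is only a possibility until you test it.

1. Scan both strands of the introns for GATA sites. Short motifs occur by chance, so matches prove nothing.
2. Photograph entire worms, including long exposures, together with age-matched untagged worms. Subtract the controls' mean gut intensity, and ask whether the remainder exceeds their scatter, is confined to the tag's channel and appears in independent insertions.
3. If it does, look for transgene RNA in the intestine to distinguish local production from imported protein.
4. Insert a cDNA version with synthetic introns at the same locus, and verify that oocyte signal remains while gut signal disappears.
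5. Repeat the fat staining with that strain.

The last two steps matter most. Claim a germline site of action only if rescue survives removal of the extra expression.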